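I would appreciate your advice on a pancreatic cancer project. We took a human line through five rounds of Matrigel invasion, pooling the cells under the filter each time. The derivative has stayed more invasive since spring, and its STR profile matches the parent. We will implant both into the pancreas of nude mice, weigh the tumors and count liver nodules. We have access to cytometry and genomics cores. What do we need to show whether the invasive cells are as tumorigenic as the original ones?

You chiefly need to know what fraction of the implant, and of each lesion, consists of the selected cells. A stable, authenticated derivative can still contain many parental-like cells. If they take over, both groups could have similar tumor weights even though the invasive cells contributed almost nothing.

1. Before implanting, compare the two cultures by DNA-content flow cytometry and copy-number profiling to find an inherited marker. Sort any distinct peaks and profile them individually, since bulk DNA averages them together. If nothing distinguishes them, consider barcoding characterized clones.

2. Reserve part of the actual implant suspension and quantify each population. Its DNA index is its G1 peak position divided by that of diploid human lymphocytes. A near-tetraploid G1 peak can hide under parental G2/M, so gate out doublets and look for its own G2/M at double the signal. Ignore shifts within the peaks' coefficient of variation, about 2–4%.

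3. Collect every pancreatic tumor, any recurrence and all accessible metastases without fixative. Freeze a portion for DNA. Mince the remainder in 0.1 M citric acid with 0.5% Tween-20, pass the nuclei through 50 µm mesh, and add DAPI.

4. Exclude the mouse peak, which sits below human lymphocytes. Divide each population's count by all human tumor nuclei, and set that fraction beside its fraction in the implant. Your conclusion rests on this comparison.

5. Verify descent with a second marker, because selected cells could lose chromosomes and resemble the parent. An amplification unique to the parental-like cells would favor their outgrowth as the explanation.

Assign tumors and liver nodules only to the populations found in them. Loss of the selected cells would show a disadvantage in this mixture in nude mice. Testing their tumorigenicity alone requires purifying or cloning them, repeating the invasion assay, and implanting them as a separate group.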